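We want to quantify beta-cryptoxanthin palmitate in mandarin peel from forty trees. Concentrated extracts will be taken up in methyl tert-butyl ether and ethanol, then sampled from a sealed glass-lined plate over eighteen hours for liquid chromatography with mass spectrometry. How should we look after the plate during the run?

You will need a holding temperature, and such choices are often inherited without testing. A treatment that most of a sample tolerates can still cost you its least tolerant part. Heating a milk protein digest to stop the enzyme, for example, can sharply reduce its antibacterial strength.

Your inherited choice would be refrigeration. Zeaxanthin dipalmitate, another very apolar carotenoid ester, fades by roughly a tenth hourly at 10 °C in this solvent, probably through crystallization, yet holds at 20 °C. If your monoester does likewise, trees sampled late will seem deficient.

Keep the plate at 20 °C, with 0.1–0.2% butylated hydroxytoluene in the extraction solvent as your defence against oxidation. Your ester needs its own check, so sample the richest extract hourly for eighteen hours. Should it decline while free pigments persist, dilute it or raise the ether fraction, and retest.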